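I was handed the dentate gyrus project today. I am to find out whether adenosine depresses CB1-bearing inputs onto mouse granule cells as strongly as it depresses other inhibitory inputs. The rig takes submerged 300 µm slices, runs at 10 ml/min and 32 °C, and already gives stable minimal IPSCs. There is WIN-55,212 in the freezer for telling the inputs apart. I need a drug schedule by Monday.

My first instinct is to apply WIN until the response levels off. But after 10 minutes or more it would barely wash out, leaving me to test adenosine on a suppressed synapse. An antagonist would only put another ligand on the receptors. Saving WIN for last means losing the input's identity whenever a cell dies early.

Do I need a plateau, though? I only want a yes or no, and a short exposure probably loads the tissue much less.

So I will take a 5-minute baseline, stimulating every 10 seconds, then run 1 µM WIN for 2 minutes at our present flow and temperature. I will average across the dip, counting failures, and judge it against matching stretches of baseline. About 5 minutes of ordinary ACSF should restore the amplitude. Adenosine goes on only when it holds within the baseline range. If not, I keep washing or abandon the cell.

This reversibility has little evidence behind it, so I will pilot it in granule cells. I also must not report the dip as maximal CB1 inhibition.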